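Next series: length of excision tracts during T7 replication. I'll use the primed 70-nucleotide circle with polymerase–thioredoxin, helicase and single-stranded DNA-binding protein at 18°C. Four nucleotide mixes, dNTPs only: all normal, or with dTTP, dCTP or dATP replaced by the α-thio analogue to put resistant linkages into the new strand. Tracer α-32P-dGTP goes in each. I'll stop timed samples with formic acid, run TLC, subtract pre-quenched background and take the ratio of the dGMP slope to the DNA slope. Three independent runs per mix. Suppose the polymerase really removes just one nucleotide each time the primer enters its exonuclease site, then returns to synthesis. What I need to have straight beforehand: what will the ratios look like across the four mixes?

Let's ride along with the primer end. When a labelled G is added, its own α-phosphate forms the link to the previous residue. If that end enters the exonuclease site, this ordinary link is cut and labelled dGMP leaves, whether or not the preceding residue carries sulfur. If the end is a thio residue, it resists cutting and eventually returns to the polymerase site, but its removal would have been invisible anyway. Resistant links only protect a G when the enzyme must chew through them to reach it, which single-nucleotide excision never requires.

We should also ask what the fork experiences. The helicase burns dTTP, so that analogue changes its fuel, and a lagging helicase could leave the polymerase more time to excise each G. However, the helicase cleaves between the β and γ phosphates, away from the sulfur, and dATP is available as an alternative fuel. Modest slowing seems likelier than stalling. Slower incorporation of any analogue could similarly prolong the wait after a G. Either effect would tend to raise the ratio, and a large one should announce itself through a much lower DNA slope. The dCTP and dATP mixes also leave the preferred fuel intact.

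So we expect roughly the same ratio in all four mixes, with no systematic drop caused by the analogues, even if absolute slopes fall somewhat. Any upward drift is likeliest with the dTTP analogue. A clear drop across the thio mixes would instead point to tracts longer than one nucleotide.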